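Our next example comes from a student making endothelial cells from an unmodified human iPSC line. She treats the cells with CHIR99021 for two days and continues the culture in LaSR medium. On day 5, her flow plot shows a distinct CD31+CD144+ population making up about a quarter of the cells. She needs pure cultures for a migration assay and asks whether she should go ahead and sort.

Plots like this arise because Wnt activation produces mesoderm, only some of which becomes endothelium. Had she been forcing ETV2 directly in stem cells, we would question LaSR and try a dense monolayer in plain, insulin-free DMEM/F12. Even there, labs disagree, and you should compare the media yourself. But her cells carry no transgene. They pass through mesoderm, a route that LaSR suits, and a mixed population is normal. She should keep her medium, sort the double-positive cells and rerun a sample to confirm purity.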